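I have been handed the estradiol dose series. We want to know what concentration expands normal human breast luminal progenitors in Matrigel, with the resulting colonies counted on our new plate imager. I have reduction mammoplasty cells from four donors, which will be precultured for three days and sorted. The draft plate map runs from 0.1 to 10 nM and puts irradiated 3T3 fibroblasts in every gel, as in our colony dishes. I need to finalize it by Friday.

A dose curve needs room above its baseline, so those fibroblasts worry me. They can nearly double progenitor frequency themselves, shrinking a roughly twofold hormone effect to a tenth or so over vehicle. Better imaging cannot recover that. I will leave them out of the gels and seed densely, which should sustain the progenitors for two weeks.

First I will measure input colony frequency. In a 96-well plate, I will polymerize 50 µL of phenol red-free, growth factor-reduced Matrigel per well and seed 50,000 progenitors. They get seven days in phenol red-free SF7 with 100 µg/mL bovine pituitary extract, then seven days of treatment without extract. My arms are ethanol vehicle, each dose, 10 nM estradiol plus 500 nM fulvestrant, and fulvestrant alone. Feeding every two to three days seems sensible, though it is untested.

Then I will dissociate, count and run identical colony assays, all on feeders. Frequency is colonies per epithelial cell plated. Absolute expansion is (final frequency × cells recovered)/(input frequency × cells seeded).

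Vehicle well above input would suggest background stimulation. Fulvestrant should erase the gain. If that arm drops below vehicle, fulvestrant alone and viability counts will help me weigh residual estrogen against toxicity.

Spare established gels get 48 hours in phenol red-free medium with 5% charcoal-stripped serum, then 24 hours of estradiol or vehicle. I will measure PGR, GREB1, H19 and ESR1 together, and perhaps sample on treatment day seven too. PGR usually rises, but not in every lab, so flat PGR and TFF1 alone will not make me discard a culture.

The feeder evidence is thin, mixed across labs and possibly explained partly by density. I will check it by repeating the treatments with 200,000 feeders per well at the same epithelial density.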